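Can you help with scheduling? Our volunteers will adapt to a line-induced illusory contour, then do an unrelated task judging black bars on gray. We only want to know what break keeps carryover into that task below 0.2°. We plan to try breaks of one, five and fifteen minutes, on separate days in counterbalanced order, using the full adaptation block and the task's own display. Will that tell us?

Practice effects would be the obvious worry, but counterbalancing spreads them across the breaks.

You do move people from one kind of background to another, which can diminish an aftereffect, possibly because adaptation is context-bound. Gray can thereby hide illusory-to-bar transfer, so anyone asking about shared mechanisms should test among inducer-like lines without offsets.

Your question, though, is how much bias reaches a task performed on gray. Any weakening there will also occur in the real sessions, so it belongs in your answer.

Go ahead with that display. Take a baseline each day, subtract it from subjective vertical after the break, and choose the shortest break whose confidence interval lies within ±0.2°.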